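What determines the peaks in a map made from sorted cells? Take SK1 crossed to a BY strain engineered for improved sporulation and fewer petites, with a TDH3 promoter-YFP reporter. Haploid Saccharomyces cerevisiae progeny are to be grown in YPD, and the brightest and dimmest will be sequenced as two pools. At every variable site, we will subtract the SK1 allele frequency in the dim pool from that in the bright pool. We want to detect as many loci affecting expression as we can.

Begin with two linked loci whose SK1 alleles have additive effects a and b. If a fraction R of the progeny are recombinant between them, cells with SK1 and BY alleles at the first locus differ in mean expression by a + (1 − 2R)b. When R is small, this is nearly a + b, so sorting acts on the block's net effect.

Another sort increases selection but creates no recombinants. It strengthens signals and can add small-effect loci, while most peak positions and directions stay the same. Another meiosis raises R toward one half, bringing the difference closer to a alone.

In this cross, three meioses reveal considerably more loci than one, and two extra sorts fail to compensate. The formula allows two explanations, and which dominates is unsettled: opposite effects may stop canceling, or a broad peak may split. Both lead to the same procedure.

Sporulate on potassium acetate until at least 50% of cells have formed spores. Treat with 200 µL of 0.3 mg/mL 100T zymolyase for one hour, wash, and vortex in water for two minutes so that spores adhere to the tube. Rinse gently and recover them by sonicating for 10 seconds in 0.02% Triton-X. Mate overnight on YPD, and repeat without trait selection to reach three meioses.

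Gather more than a million haploids of a single mating type. Within the middle 80% by size, sort 100,000 from each 5% extreme of size-corrected fluorescence, and take a random sort to estimate the false discovery rate. Time permitting, re-sort each pool twice in its own direction, after 20 hours of regrowth each time. Sequence and call peaks from the frequency differences.

The algebra does not fix the size of the gain, and results differ between labs, so carry one-meiosis progeny through identical sorting and sequencing. Expect clearly more peaks from three meioses at the same false discovery rate. Keep three as your standard on seeing that, and otherwise redirect the time to sorts or replicates.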